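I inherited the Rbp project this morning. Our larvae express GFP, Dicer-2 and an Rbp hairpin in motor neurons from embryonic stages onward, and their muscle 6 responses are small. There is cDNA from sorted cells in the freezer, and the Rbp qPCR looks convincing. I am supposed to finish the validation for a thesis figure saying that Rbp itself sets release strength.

What else could give me these traces? Losing Unc-13 could, and I should expect Rbp RNAi to roughly halve its mRNA, with protein loss approaching a direct knockdown. A clean off-target search would never reveal that. So unc-13 goes on my plate as a main readout, followed by cac and Rim.

I need controls matched for driver, transgenes and landing site, ideally with a non-targeting hairpin, plus unc-13 RNAi as a yardstick. I'll check GFP and Dicer-2 separately.

For each transcript, I'll compute E^(control Ct − knockdown Ct), with E the per-cycle amplification factor, then divide by the geometric mean of the αTub84B and EF1α values. I want enough independent sorts to resolve a 30% drop. I can write "preserved" only when the confidence interval rules out meaningful loss.

If unc-13 falls, I'll sum Unc-13A staining per Brp punctum and describe a combined perturbation. The coupling rests on single hairpins without rescue, so I'll need a non-overlapping hairpin to check it, and restored Unc-13 to apportion the defect.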